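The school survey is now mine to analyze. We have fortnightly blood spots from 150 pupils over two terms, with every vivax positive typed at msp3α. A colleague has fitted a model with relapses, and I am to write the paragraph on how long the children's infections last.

At one locus, a long infection can look just like several short ones linked by relapses. The model tends to pick the latter, so our duration and time to relapse are probably both too small, however precise they seem. I'll simulate fortnightly sampling of infections lasting several times our estimate and refit with my colleague's priors. Unless those long durations are recovered, my paragraph will call the figure a likely lower bound on mean detectable duration. I mustn't present the top of the interval as a maximum.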